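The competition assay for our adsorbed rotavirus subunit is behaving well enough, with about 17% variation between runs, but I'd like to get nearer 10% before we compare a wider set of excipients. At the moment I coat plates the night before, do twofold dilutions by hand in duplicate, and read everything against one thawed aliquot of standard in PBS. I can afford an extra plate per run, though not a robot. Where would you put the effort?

I'd put the effort into sampling the suspension, since settling is the likeliest source of variation. Resuspend immediately before every transfer, use at least 100 µL, and make two independent dilution series instead of duplicate wells from one.

Next, replace the PBS standard with an adsorbed reference that behaves like your samples, bridging the two over a few runs. Store it in single-use aliquots at 2 to 8 °C, never frozen, and keep the old standard to watch for drift.

Use the extra plate for an independent repeat with its own standard and a different layout, then take the geometric mean. That alone could bring 17% to about 12% if the error arises within runs. If plates agree but days don't, standardize coating and incubation times, and compare excipients against a same-plate control.

Before the screen, compare unstressed curves with and without each excipient. Soluble additives reach the plate, and some, such as thimerosal, can lower the maximum signal and change the slope. Where shapes differ, read stressed samples against an unstressed control of the identical formulation.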